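A piece of frozen shrimp digestive gland sheds its nuclei simply by thawing in buffer. Adding the customary detergent can ruin them, probably because they are already exposed, and the poor recovery is easily misread as a need for harsher treatment.

In yeast, nicking DNA on both sides of a repeated gene can add copies. Two strong nicks may add fewer than one strong and one moderate nick, possibly because simultaneous breaks obstruct repair. Both methods do better short of full force.

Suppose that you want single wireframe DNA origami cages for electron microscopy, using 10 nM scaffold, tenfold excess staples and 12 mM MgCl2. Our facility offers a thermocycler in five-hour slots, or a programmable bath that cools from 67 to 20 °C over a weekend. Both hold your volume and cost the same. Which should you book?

One option supplies far more treatment, with no evidence that the sample needs it. Once a job is done, the remainder acts on the product. Your finished cages would be like the freed nuclei, and the weekend like the second strong nick. Multilayer origami can fold within one to four hours, and further warmth appears mainly to add aggregates, probably because completed structures associate. We suspect that wireframes could lose monomers too.

We suggest the thermocycler. Unlike the detergent, annealing cannot be omitted, so first locate the useful part. In our fluorometer, set excitation and detection to 350 nm, denature at 67 °C, and cool by one degree every 30 minutes. Program only the steps where scattering rises strongly, even if they exceed 60 °C. Allow 10–30 minutes for quick steps and about an hour for slow ones, then drop to 4 °C. Check a gel and images, and book longer only if folding is incomplete.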